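In undamaged fission yeast, the PCNA mutation pcn1-K164R slows bulk replication and lowers DNA-bound polymerase ε (Polε). The mutation blocks ubiquitin and SUMO attachment at lysine 164, yet deleting the ubiquitin ligase Rad18 (Rhp18) reproduces neither defect, and deleting the SUMO ligase Pli1 does not detectably lower bound Polε. In these assays, comparing only wild type with K164R therefore overstates what Rad18-dependent ubiquitylation does.

**Why is K164R worse?**

The substitution likely impairs PCNA itself. However, ubiquitin, SUMO or other modifications may cover for one another, so that single ligase deletions miss their role. The following approach works either way.

**What should I do?**

Compare wild type, K164R, rad18Δ and the rad18Δ K164R double mutant, adding pli1Δ to test Pli1-dependent SUMOylation. Score S-phase entry separately from progression. Credit Rad18-dependent PCNA ubiquitylation only with the part of a defect that rad18Δ and K164R share, and only if the double mutant is no worse than K164R.

**What does losing Rad18 change?**

The effects are subtler: late-replicating regions lag, less PCNA is bound to DNA, and single-stranded gaps increase. Bulk BrdU incorporation misses the lag, so compare local replication in 300 bp bins when overall replication is 25%, 50% and 75% complete. This requires a sequenced BrdU time course and curve fitting, and measures relative timing rather than fork speed.

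**Will this hold in my strains?**

Results differ between labs, so check your phenotype in the four matched strains, using independent cultures. If K164R is worse than rad18Δ and the double mutant resembles K164R, use rad18Δ and report the excess as unexplained, since this comparison cannot identify its cause. If all three mutants are equally defective, and the assay could reveal a worse defect, K164R is a fair stand-in for that assay. If none differs from wild type, try a more sensitive assay before excluding a role for ubiquitylation.

**Does it apply elsewhere?**

This pattern is known in undamaged fission yeast. Include the ligase controls in other organisms and conditions too.

**When is K164R alone enough?**

It suffices for the slight delay in S-phase entry and the increased temperature sensitivity of the polymerase δ mutant cdc6-23, because rad18Δ shares both effects and combining the mutations adds nothing. It is also the right control for whether a modified PCNA band depends on lysine 164. To attribute other phenotypes to Rad18-dependent PCNA ubiquitylation, make rad18Δ your main strain and run K164R and the double mutant alongside it.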